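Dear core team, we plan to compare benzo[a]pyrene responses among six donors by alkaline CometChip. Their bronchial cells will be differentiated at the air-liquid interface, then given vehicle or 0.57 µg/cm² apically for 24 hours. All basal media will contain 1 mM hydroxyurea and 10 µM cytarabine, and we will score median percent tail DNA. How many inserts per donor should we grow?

The number depends on the gap between exposed and control inserts, and all your controls undergo a substantial treatment of their own. When that treatment mimics the one under study, the gap closes. In rat glaucoma work, a snug sham suture can itself raise eye pressure, probably by slowly tightening, so the real operation seems less harmful.

Your repair inhibitors are that suture. They will lift the baseline, so responsive donors could look unresponsive, and extra inserts won't restore the lost range.

Your concentrations suit monolayers but raise control damage in differentiated cultures, and nobody knows why. Before fixing numbers, pilot each donor at 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, keeping the 100:1 ratio to cytarabine, with and without benzo[a]pyrene. Expect to settle near 0.25 mM and 2.5 µM, which still reveals your dose. Choose a non-cytotoxic pair that leaves controls around 20% tail DNA, and calculate replicates from the difference and scatter at that level.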